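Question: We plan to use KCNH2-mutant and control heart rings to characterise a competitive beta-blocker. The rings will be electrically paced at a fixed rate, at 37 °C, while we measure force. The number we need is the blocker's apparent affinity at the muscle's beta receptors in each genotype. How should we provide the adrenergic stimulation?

Best answer: Many would worry that changes in beating rate will distort force, but your pacing removes that problem.

Choosing an artificial stimulus can matter for another reason, which is that defects needing the natural one go unseen. KCNH2 variants can make sympathetic neurons hyperactive. When such neurons are fused to muscle and fired with nicotine under atropine, they provoke irregularity despite propranolol, whereas bath isoprenaline steadies the rhythm.

That could well be true of your variant, but it affects claims about arrhythmia. You want affinity at a muscle receptor, which is measured by competition with a known concentration of agonist. Nothing that nerves might release would change the answer to that question.

Use bath isoprenaline on ordinary rings. Run concentration–response curves without blocker and after equilibration with at least three blocker concentrations. Then calculate the dose ratios and estimate affinity for each genotype from a Schild plot.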